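A haematologist would naturally assume that an analyser which recognises neutrophils in fresh blood will recognise them after gentle isolation. But some instruments rely on the enzyme myeloperoxidase, which neutrophils release when handled. Weakly stained ones are then called monocytes. A detection rule established on normal cells can fail once their marker runs low.

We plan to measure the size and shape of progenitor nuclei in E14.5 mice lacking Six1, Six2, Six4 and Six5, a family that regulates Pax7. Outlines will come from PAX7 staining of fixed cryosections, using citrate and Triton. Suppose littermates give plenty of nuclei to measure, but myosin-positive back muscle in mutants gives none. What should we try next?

This plan also applies a rule that suits normal cells to altered ones, which may no longer meet it.

| Part | Blood analyser | Fetal muscle |
|---|---|---|
| Marker | Myeloperoxidase | PAX7 |
| What lowers it | Isolation | Probably the deletion |
| False reassurance | Fresh blood | Bright littermates |
| Wrong conclusion | Fewer neutrophils | No progenitors to measure |

The remedies diverge. Blood cells are identified another way, whereas here the same marker can be made visible, for reasons that remain unknown.

A blank mutant beside a bright control does not establish absence, because PAX7 cells in this knockout need acetone to be detected. Immerse fresh sections in it at −20°C for 10 minutes, let them air-dry for 10 minutes, and then block. Try this with and without citrate, keeping citrate-only and no-primary slides for comparison. Expect a sparse population, and outline nuclei only after giving both genotypes the same chosen treatment.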